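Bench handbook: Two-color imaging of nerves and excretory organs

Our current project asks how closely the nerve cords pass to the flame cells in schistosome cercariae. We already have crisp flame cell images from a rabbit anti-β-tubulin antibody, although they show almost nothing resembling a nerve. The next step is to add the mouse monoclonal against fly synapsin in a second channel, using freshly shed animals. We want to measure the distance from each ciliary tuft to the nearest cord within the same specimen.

Simply adding synapsin antibody to a flame cell protocol could suggest, wrongly, that no nerves pass near the tufts. Such protocols commonly include Proteinase K. As little as 2 µg/mL for five minutes often removes neural tubulin labeling while cilia still shine, and synapsin staining suffers too, probably through epitope digestion.

1. **Leave out Proteinase K.** In a double stain, the more sensitive target decides the preparation. Start with fresh animals, because digestion cannot be undone.
2. Add one volume of 8% formaldehyde in artificial pond water, mix hard for even exposure, and leave for **2 hours**. This longer fixation is part of the synapsin recipe.
3. Remove fixative by rinsing in PBS containing 0.3% Triton X-100 (PBSTx). A spin of a few seconds is enough to collect the animals.
4. Give them **20 minutes in 1% SDS in PBS**, so that detergent alone opens the tegument. Keep the tube on the bench, as SDS comes out of solution on ice.
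5. Rinse with PBSTx. Reduce nonspecific binding with about 2 hours in PBSTx plus 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
6. Allow both primaries a night at 4 °C to diffuse in. Wash for more than 2 hours, then give species-specific fluorescent secondaries (1:400–1:500) a second night at 4 °C.
7. Wash, counterstain with DAPI and inspect each channel separately, since good cilia say little about nerves. Measure distances only when the neuropil, head cords, commissures and paired tail cords are visible.
8. For dim synapsin, try boosting detection with peroxidase-conjugated anti-mouse (1:100, 2 hours, room temperature), a 2-hour wash and fluorescein tyramide (1:50). Adding enzyme risks further loss.

This advice rests on qualitative observations. Check how our rabbit antibody behaves by staining aliquots with and without digestion and judging nerves and cilia separately.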